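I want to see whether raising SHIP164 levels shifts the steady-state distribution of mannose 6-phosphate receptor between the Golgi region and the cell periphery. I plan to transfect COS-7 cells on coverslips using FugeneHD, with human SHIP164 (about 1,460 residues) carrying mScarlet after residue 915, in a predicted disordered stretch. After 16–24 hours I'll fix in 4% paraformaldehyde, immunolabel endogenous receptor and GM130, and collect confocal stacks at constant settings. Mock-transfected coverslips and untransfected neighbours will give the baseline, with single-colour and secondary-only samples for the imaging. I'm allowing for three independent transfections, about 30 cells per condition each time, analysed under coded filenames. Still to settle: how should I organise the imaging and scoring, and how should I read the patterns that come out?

Your receptor channel reports accessible antibody epitopes plus any leaked light, so bright mScarlet foci could mimic relocated receptor even if nothing moved. With receptor in far-red, GM130 in green and sequential acquisition, leakage should be negligible. Your brightest mScarlet-only cells will confirm that.

Geometry also matters. A dispersed Golgi changes your mask, while receptor on nearby endosomes can still count as Golgi. Recording GM130 area and scoring receptor at SHIP164 foci separately should keep either from misleading you.

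I would select cells without viewing the receptor channel, cover a range of mScarlet intensities, and collect unsaturated stacks through each whole cell. Use background-subtracted summed intensities. Because GM130 marks the cis-Golgi and the receptor occupies the trans-Golgi network and endosomes, expand the mask by a fixed margin of roughly 1–2 µm. Make the fraction of total receptor inside it your main measure, supported by a radial profile and total receptor per cell. Hide mScarlet during this scoring, since it reveals the condition, and compare means by transfection.

With no effect, expressing cells should match neighbours and mocks, showing a juxtanuclear concentration plus scattered puncta. A lower Golgi fraction with unchanged total signal and compact GM130 indicates peripheral redistribution, especially if it tracks expression. Receptor enriched at SHIP164 foci suggests retention in those structures, dispersed GM130 suggests broader Golgi disruption, and lower total signal suggests loss or masking. Your design can establish a steady-state shift, although it won't identify which trafficking step changed.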